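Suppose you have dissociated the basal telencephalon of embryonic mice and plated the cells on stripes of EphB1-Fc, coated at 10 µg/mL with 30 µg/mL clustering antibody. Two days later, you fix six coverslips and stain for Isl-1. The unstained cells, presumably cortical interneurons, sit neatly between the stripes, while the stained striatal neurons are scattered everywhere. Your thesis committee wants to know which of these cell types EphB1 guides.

Holding a cell on a stripe can take more protein than turning one away. So those tidy interneurons cannot tell you that the striatal neurons got enough. Before you call them unresponsive, go fivefold higher: coat 50 µg/mL EphB1-Fc with 80 µg/mL antibody beside your original condition, give each dose its matched Fc control, and count the populations separately. Expect striatal neurons to gather on the stronger stripes while interneurons still avoid them. The exact threshold is unknown, so check your own protein lot, and film the cells before claiming that they stop.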